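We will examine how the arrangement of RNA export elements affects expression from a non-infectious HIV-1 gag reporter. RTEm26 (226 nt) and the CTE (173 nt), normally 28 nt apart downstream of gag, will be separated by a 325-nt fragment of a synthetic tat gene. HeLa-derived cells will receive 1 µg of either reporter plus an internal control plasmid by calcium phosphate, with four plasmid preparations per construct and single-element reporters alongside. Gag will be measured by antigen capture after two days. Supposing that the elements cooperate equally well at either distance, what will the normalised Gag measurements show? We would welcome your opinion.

Unspliced gag RNA is poorly exported and expressed unless it carries an export signal. The CTE and RTEm26 each fold into a structure that recruits cellular export factors, and together they can raise expression well beyond what either achieves alone. Gag therefore reports their combined effect, while the internal control corrects for variable calcium phosphate transfection.

The insert changes sequence as well as distance, so could the tat fragment have an effect of its own? It would need to outcompete the local base pairing of an element, or supply a functional splice, polyadenylation or decay signal. Both elements remain intact and are portable structures that work in varied RNA surroundings. Synthetic coding sequences are generally designed to avoid inhibitory signals, and this one lies beyond the gag stop codon, where it should not be translated. Nothing here makes a substantial sequence effect likely. The extra length also lowers plasmid copies per microgram by only roughly 5%, which is within ordinary transfection scatter.

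If cooperation is equally good at both distances, **the two reporters should give about the same normalised Gag**, with a ratio near one and overlapping values across the four plasmid preparations. Both should clearly exceed either single-element reporter and, if the cooperation is synergistic, the sum of the two. That outcome would mean the elements need not be immediate neighbours over the range tested, and the design is suitable for showing it.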